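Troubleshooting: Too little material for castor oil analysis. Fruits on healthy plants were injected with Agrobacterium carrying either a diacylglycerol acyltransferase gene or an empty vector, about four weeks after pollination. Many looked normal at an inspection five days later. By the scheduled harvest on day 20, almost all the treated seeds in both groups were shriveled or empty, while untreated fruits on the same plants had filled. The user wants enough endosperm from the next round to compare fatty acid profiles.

This pattern arises when seeds are injected too young. Between 20 and 30 days after pollination, castor tolerates injection poorly, possibly because the endosperm is still dividing, and nearly every seed aborts within 20 days. Losses build gradually, so an early inspection is falsely reassuring. Failure of the empty-vector group also points away from the gene as the cause.

The main remedy is to inject at about 40 days, during the fastest oil synthesis. By 50 days survival is better still, but little synthesis remains to be altered.

1. Label flowers on the day of pollination. As day 40 approaches, cut open spare fruits and look for well-defined endosperm that is storing oil and has not begun to dry.
2. Budget for losing a little over half. Fruits to inject = fruits needed ÷ (survival fraction × fraction of survivors expressing). For six usable fruits, assuming 0.4 and 0.75, inject 20 per construct.
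3. Grow a strain such as AGL1 to an optical density of 0.2. Pellet the cells and take them up in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.
4. Leaving the fruit attached, guide a 0.33 mm needle through its wall into the endosperm. Vent the seed with a second hole and infiltrate about 300 µL. Treat empty-vector controls at the same age.
5. Log abortions every few days and collect survivors 20 days after injection.
6. Confirm expression, then compare fatty acids, remembering that oil laid down beforehand will mute the difference. Check whether the groups survived equally, since uneven losses can skew the result.

The recommended age comes from a single laboratory, and cultivar or temperature may shift it. If in doubt, try 35, 40 and 45 days, follow each batch to harvest, and take the earliest that supplies enough expressing seeds. The injection settings are workable rather than proven best, and it is not known whether a gentler technique would save younger seeds.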